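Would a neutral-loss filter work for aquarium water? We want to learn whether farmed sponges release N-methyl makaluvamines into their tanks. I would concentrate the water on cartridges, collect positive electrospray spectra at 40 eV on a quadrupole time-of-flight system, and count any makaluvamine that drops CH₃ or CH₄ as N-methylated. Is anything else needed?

Yes, because your filter would also catch makaluvamine I. It lacks methyl groups altogether and still undergoes both losses in the experiment you describe, so a tank containing only that compound could test positive.

Put it and an N-methyl standard, such as makaluvamine A, through your own acquisition method and compare their fragmentation. Then identify the waterborne compounds by requiring both the right precursor formula and agreement with a reference spectrum. Count the N-methyl compounds identified that way, and list hits from the filter alone with their methylation undetermined.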